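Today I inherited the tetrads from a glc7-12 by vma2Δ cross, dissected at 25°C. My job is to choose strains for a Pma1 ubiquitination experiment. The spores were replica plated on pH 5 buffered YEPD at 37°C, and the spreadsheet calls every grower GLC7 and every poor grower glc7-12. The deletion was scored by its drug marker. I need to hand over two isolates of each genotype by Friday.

On YEPD buffered to pH 5, glc7-12 single mutants grow at 37°C, whereas glc7-12 vma2Δ cells barely do. That means the spreadsheet has probably found the double mutants, but about half of its supposed wild types could carry glc7-12. I could easily hand over a mutant as the control.

I will rescore the spores that lack the deletion on unbuffered and buffered YEPD at 25°C and 37°C, alongside known wild type and the glc7-12 parent. Those that fail only on the warm unbuffered plate are my single mutants. Support for this suppression is limited, so the parent is my check. If it grows warm on both media, I will examine the strain and incubator.

For the deletion spores, I will confirm poor growth at pH 7.5 and sequence GLC7.

Colonies will not tell me whether Pma1 regulation is intact. That still needs the ubiquitination assay, with the double mutant and vma2Δ shifted together to 37°C for two hours in pH 5 medium.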